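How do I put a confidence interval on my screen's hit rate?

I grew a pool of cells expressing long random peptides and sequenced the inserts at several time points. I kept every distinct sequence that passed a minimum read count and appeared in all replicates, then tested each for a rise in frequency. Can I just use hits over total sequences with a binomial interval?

Best answer: As a library is built and propagated, one insert can spawn many variants differing by a residue or two. These pass read filters and recur across replicates, yet represent one random draw. A large family skews your rate and makes the interval too narrow.

Compute pairwise mismatches, including flanks, and apply single-linkage clustering at a cutoff where membership is stable. Represent each family by the member with the smallest fitness standard error. Divide significantly rising representatives by total families, and base your interval on those counts. The result describes detectable families only.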